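How early does an experiment begin, from the cell's side? I've been reading that a pipette approaching a cultured neuron sets off a calcium wave just before contact. Responding neighbours fire more easily for minutes, although their input resistance looks unchanged. So gaining access can alter a cell while the usual quality check stays reassuring.

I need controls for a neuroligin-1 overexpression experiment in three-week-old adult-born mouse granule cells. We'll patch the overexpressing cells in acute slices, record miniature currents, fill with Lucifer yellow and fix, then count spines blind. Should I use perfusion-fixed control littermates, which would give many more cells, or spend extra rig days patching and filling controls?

With the first option, only the treated cells would be intruded upon alive. Slicing and filling stand where the approaching pipette did, and brightness is my reassuring check. If new spines retract, which is plausible but unproven, a real increase could vanish against the perfused controls. Excitability recovers within about ten minutes, but I have no grounds for thinking that a pause would bring spines back.

Whatever slicing adds in CA1, these young granule cells can end up about 45% below perfused density with excellent fills. That would make a true 1.8-fold increase look like nothing. Since the drop seems roughly proportional across groups, on admittedly sparse evidence, the ratio should largely survive if both get the same handling. I'll spend the rig days, match layer, time since slicing, filling duration and fixation, and plan numbers for an absolute difference about half that expected after perfusion.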